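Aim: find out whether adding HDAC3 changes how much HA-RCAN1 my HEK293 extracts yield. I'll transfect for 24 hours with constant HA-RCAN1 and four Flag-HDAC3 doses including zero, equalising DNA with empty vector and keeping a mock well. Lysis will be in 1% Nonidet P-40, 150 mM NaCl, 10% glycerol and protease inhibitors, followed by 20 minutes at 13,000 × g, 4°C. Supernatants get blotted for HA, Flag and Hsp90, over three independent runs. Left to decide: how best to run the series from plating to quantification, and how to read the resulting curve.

Some RCAN1 could stay in the pellet, but the question concerns extract yield, so the supernatant is the right fraction to measure.

Plate evenly from one suspension and transfect at about 70% confluence, using an HA-RCAN1 master mix and Flag-HDAC3 at, say, 0, 0.25, 0.5 and 1 μg per six-well dish well. Lyse in equal volumes, load equal protein, and keep each run on one gel with unsaturated bands. Use the mock for background and Flag to confirm the doses. Plot HA/Hsp90 relative to each run's zero dose, showing all three runs.

A reproducible rise means HDAC3 increases extractable HA-RCAN1, a fall means it decreases it, and a flat curve means no detectable effect over this range.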